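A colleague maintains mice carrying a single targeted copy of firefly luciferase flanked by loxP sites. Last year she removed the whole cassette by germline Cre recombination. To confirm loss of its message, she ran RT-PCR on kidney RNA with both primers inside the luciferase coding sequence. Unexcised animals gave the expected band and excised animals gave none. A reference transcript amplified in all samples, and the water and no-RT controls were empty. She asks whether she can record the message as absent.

Record the luciferase message as undetectable in kidney and carry on with the line. Her assay supports the ordinary reading.

Extra work is needed when a knockout targets a native gene whose spliced mRNA has, at some point in the animal's ancestry, been copied back into the genome. Such a retrocopy can keep both primer sites and, if transcribed, supply a normal-sized band in a true null. One then has to find the copies and distinguish their products by sequencing or restriction digestion.

Her target, however, is a firefly gene introduced at one known site. The mouse genome has no ancestral copies of it, and the only introduced copy has been excised. The empty lanes also show that no other transcript is feeding this reaction at a detectable level.

Her controls cover the remaining concerns. The unexcised animals show that the primers work, the reference transcript shows that the cDNA is usable, and the negative controls argue against DNA carryover. She should file the gel with the genotypes and cycle number. No further assay is needed.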